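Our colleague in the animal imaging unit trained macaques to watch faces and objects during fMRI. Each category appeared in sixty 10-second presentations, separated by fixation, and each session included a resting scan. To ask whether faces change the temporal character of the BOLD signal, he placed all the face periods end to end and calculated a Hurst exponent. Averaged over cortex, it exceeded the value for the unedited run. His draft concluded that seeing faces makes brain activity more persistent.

The comparison does not support that conclusion, because only one side was spliced. Assembling short, stimulus-locked BOLD pieces generally raises the exponent, often to about the level of rest that has also been cut up. The shift can reach a few tenths, enough to pass for a substantial biological effect. We recommended the following reanalysis.

First, extract equal segments from every face onset and join them chronologically, separately for each region. Repeat this for objects.

Second, make the missing reference. Cut the resting scan into pieces of the same duration, shuffle their order, and join enough to equal each task series in length. This replaces the unedited run as the baseline and is the most important repair.

Third, perform detrended fluctuation analysis. Demean each series, form its running sum, and fit a quadratic within each window of s samples. Take the root mean square of the residuals to obtain F(s). Average F(s) across sessions for each region and condition. Estimate H as the gradient of log F against log s, choosing small scales where every condition gives a straight line.

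Fourth, contrast faces, objects and segmented rest within each region. A cortical average could conceal a large difference confined to face-responsive areas, where H need not rise at all.

Fifth, check the calculation. Scrambling single time points should yield about 0.5, whereas scrambling whole segments may leave H high. The spectral exponent should be near 2H − 1, unless nonstationarity distorts it.

The reason for the rise is unsettled, and its size in monkeys should not be assumed. Two reasonable but unvalidated controls are to refit the unedited runs at the same small scales and to cut rest on the actual presentation schedule.

His revised claim should concern regional differences in short-scale structure, allowing for spillover from neighbouring events. These data cannot establish long-range memory within a presentation.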